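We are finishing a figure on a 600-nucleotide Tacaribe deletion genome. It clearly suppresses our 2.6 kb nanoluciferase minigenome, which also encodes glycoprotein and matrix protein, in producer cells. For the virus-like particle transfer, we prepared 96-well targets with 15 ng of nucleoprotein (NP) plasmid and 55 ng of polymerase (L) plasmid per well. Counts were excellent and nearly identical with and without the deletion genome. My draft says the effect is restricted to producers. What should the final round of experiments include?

Writing "restricted to producers" could mistake an effect of your target preparation for a property of the deletion genome. Targets overexpressing NP and L can look uninhibited even when the particles carry less minigenome. Your doses are also substantial: per area, they are six to seven times as high as 25 ng and 100 ng in a 12-well plate. The essential change is to base the figure on untransfected targets.

1. Recheck the producer titration. You want ample minigenome signal, with NP and L low enough that cutting both by half causes an obvious drop.
2. Keep your reporter. Its near-natural length suits a deletion genome of this size, and nanoluciferase offers sensitivity without helpers.
3. Prepare producers with the deletion genome, without it, and without L. Harvest at 72 hours.
4. Share every harvest between plasmid-free targets and your current supplemented targets, and measure after another 72 hours.
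5. Validate the plasmid-free readout. The uninhibited control must stand clearly above the no-L sample and fade as you dilute the supernatant. If it is too faint, titrate area-scaled helper doses and pass that dilution test before believing a negative.
6. For each independent repeat and target type, divide counts with the deletion genome by counts without it. Values below one in plasmid-free cells and around one in supplemented cells mean that inhibition carried over and was masked. Values around one in validated plasmid-free cells would support your draft.
7. Assay both RNAs in the released particles. Before claiming that competition continues inside targets, also compare preparations at equal minigenome input, because poorer delivery alone can lower counts.

Describe competition for NP and L as a likely explanation only. Signal saturation or secondary spread could also flatten differences, and masking has not been established across helper doses or reading times.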